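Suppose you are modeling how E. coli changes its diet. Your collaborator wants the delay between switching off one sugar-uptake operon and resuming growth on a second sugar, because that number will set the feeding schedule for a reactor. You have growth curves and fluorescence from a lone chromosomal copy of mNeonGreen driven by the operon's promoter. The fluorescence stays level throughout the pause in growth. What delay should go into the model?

You cannot read it straight from that trace, because old protein keeps glowing after transcription stops. You need the cell to clear it, so you add an ssrA degradation tag, which sends it to the ClpXP protease.

Now, which tag? Most people pick the middle one, AAV. But they learned that from plasmids. With one gene copy, AAV can push even a strong promoter's signal into the background. Your model would then treat an active operon as off, and the feeding schedule would inherit the error. Choose ASV first. We call it slow, yet mNeonGreen is so susceptible that you can expect a half-life of about an hour.

Labs disagree on how well this carries over, so measure it. Take tagged and untagged strains with matching insertion sites, plus nonfluorescent cells. If they are sensitive, add chloramphenicol and spectinomycin, and read every ten minutes for three hours. Subtract background, divide by optical density, and time the halving of the tagged-to-untagged ratio. Do this during both growth and the pause, and verify a known shutoff. Then estimate your delay, allowing for the reporter's measured lifetime.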